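In reversed-phase chromatography, a chaotropic anion such as hexafluorophosphate retains small, polar bases that acid alone barely holds on C18. With little of that salt, even a tiny injection can spoil the peak. In an acidic, mostly aqueous eluent with 5 mM hexafluorophosphate, 1 µL of 1 mg/mL nicotine in methanol gives distorted peaks that change from run to run. That is under 0.1% of a 150 × 4.6 mm column's void volume, so don't assume that a small injection makes the sample solvent irrelevant.

The cause is unsettled. Different conformers of nicotine may be stabilized at low salt. Alternatively, the sample may overload the scarce counterion, helped by its strong, salt-free solvent.

Three measures each avoid the problem with nicotine.

- Use more salt. Start with 20 mM ammonium hexafluorophosphate in the aqueous component, 0.1% formic acid throughout and 5% acetonitrile, at 25 °C. Expect a retention factor near 6 and a well-shaped peak from 1 µL in methanol. This concentration works, but is not an established minimum or optimum. More salt lengthens retention, which you can shorten by raising the organic content or temperature. The anion matters too: 20 mM tetrafluoroborate gives weak retention and fronting.
- Dissolve standards and samples in mobile phase. At 5 mM, this keeps peaks reproducible even as the injection volume rises, though the upper limit is not established.
- Inject less. At 5 mM, 0.5 µL of the same methanolic solution removes both the distortion and the variability, at the cost of half the analyte on the column.

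Whether other bases, other dilute chaotropic anions or other column brands show the same instability is not established, so check any method that relies on such a counterion. Overlay repeat injections of your most concentrated standard in your real solvent and volume, comparing shapes as well as areas. Then repeat with the same load dissolved in mobile phase.

This approach suits UV detection. Avoid hexafluorophosphate with mass spectrometry, which needs volatile additives.

If both sets of peaks are well shaped and stable, carry on. If only the set in mobile phase is, make that your diluent or, if you cannot change solvent, raise the salt or inject less. If neither is, the sample solvent is not the whole problem, though more salt or a smaller injection is still the first thing to try. Check again after any change.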